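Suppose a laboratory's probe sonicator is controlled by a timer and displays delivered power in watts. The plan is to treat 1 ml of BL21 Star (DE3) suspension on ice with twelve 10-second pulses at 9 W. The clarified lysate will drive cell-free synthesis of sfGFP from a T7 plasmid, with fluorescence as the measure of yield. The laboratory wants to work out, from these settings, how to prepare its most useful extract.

Fluorescence reflects how much protein the extract makes, which depends both on lysis and on subsequent handling. The handling therefore has to be chosen with the lysis dose in mind.

First, calculate that dose. Energy per volume equals delivered power multiplied by total pulse time, divided by volume. Rest periods don't count. Here, 9 W × 120 s ÷ 1 ml gives 1,080 J/ml.

Second, relate dose to yield. Sonication must open the cells, but more is not always better. Directly frozen extract is more productive at about 540 J/ml than at about 270 or 1,070 J/ml. The planned setting is therefore excessive.

Third, consider run-off, a warm incubation followed by a second spin. Choosing by strain would lead you to omit it, and intuition says that more warmth cannot help an overheated lysate. Yet at this dose, run-off increases yield even in BL21 Star.

Fourth, decide which parts to perform. Conceivably, heavy sonication frees interfering mRNA, genomic DNA and debris that run-off degrades or removes. Alternatively, centrifugation alone may clear debris or aggregates. Neither explanation is confirmed, and performing both parts covers both. Incubate the clarified lysate at 37°C for 1 hour, spin at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant.

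Fifth, distinguish improvement from full recovery, which has not been demonstrated. To check, prepare lysate with six pulses, giving 540 J/ml, and with twelve. Split each into a portion frozen directly, one given only the second spin, and one given full run-off, then compare yields.

Finally, choose from those yields. If the spin alone gives the same gain, drop the incubation. If run-off helps at both doses, use it routinely. If it helps only at the high dose, adopt that combination only if it reproducibly beats the lower-dose extract. Otherwise, use six pulses without run-off, and keep the treatment for salvaging twelve-pulse batches.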